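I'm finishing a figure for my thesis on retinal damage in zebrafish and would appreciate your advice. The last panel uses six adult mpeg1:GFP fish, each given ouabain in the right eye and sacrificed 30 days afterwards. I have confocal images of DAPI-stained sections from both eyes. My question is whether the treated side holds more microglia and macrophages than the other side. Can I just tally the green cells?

Yes, you can. The time to distrust an mpeg1 reporter is roughly one to three days after tissue destruction, when apparent macrophages can be unlabelled and an L-plastin count, backed by Mpx and H&E, is needed. Your day 30 samples are well beyond that, as GFP and L-plastin coincide by day 14. Tally GFP-positive cells with intact nuclei in three or four non-adjacent sections per eye. Express them per 100 µm along the base of the outer nuclear layer, average within each eye, and compare right with left as six pairs.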